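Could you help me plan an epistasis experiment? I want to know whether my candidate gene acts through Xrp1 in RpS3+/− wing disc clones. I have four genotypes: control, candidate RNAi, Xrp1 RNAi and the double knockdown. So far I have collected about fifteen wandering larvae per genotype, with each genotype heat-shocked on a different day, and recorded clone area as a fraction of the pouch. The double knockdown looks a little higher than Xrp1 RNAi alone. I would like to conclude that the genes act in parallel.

Hold that conclusion until you have compared the four genotypes within one sex. Minute cells cover considerably less of the pouch in males, and the gap remains when Xrp1 is knocked down. A few extra females among your double knockdowns could supply the whole apparent added rescue.

Each group mean is pM + (1 − p)F, where p is its male fraction and M and F are its male and female means. Without records of sex, you cannot reliably correct the existing data, so I would repeat the experiment as follows.

1. Sex the larvae before dissection and keep the tubes separate. One sex is enough. If you use both, collect them from the same vials and analyse each separately.
2. Put all four genotypes, including same-sex controls, in every heat-shock batch. Coverage varies between batches, so your present design also confuses genotype with day.
3. Divide loser area by pouch area for each disc. Within each sex, compare the double knockdown with Xrp1 RNAi alone, and the candidate RNAi with the control, allowing for batch.
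4. Stain for apoptosis and image the entire depth, including the basal side where dying cells collect. Calculate the fraction of loser cells dying within two cell diameters, about 8 µm, of winners. Score clone centres separately.
5. Interpret the readouts together. Added coverage with unchanged border death suggests an effect on growth. Reduced border death can occur without added coverage.
6. If induction seems unequal, check neutral clones and an autosomal hs-FLP. Changing the FLP will not remove the need to separate sexes.

The sex difference has been described by only one laboratory, so measure it in your own controls, and do not describe it as stronger competition in males. If the added rescue survives, it is consistent with parallel action, although incomplete Xrp1 knockdown could also explain it.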